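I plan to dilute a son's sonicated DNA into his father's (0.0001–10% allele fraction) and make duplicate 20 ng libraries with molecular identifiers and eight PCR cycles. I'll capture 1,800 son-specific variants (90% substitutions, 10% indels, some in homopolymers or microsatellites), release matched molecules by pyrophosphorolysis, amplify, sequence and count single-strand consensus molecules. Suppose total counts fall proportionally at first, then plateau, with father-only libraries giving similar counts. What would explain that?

The detail that stands out is the indels in homopolymers and microsatellites. Polymerases slip in these tracts, adding or dropping a repeat unit, which can turn the father's allele into exactly the son's. That product matches your probe and is released like a true variant.

Molecular identifiers offer only partial protection. A slip during the first copying of a strand can dominate its family, and single-strand consensus has no complementary strand to check against. Enrichment makes this worse, because it can recover the slipped copies from later cycles while leaving their correct siblings on the beads.

Could so few targets set the floor? A 20 ng library starts with about 6,000 haploid genomes, or 11 million target copies across 1,800 sites. Before losses, that gives about 11 true variant molecules at 0.0001% and 110 at 0.001%. If, as a rough illustration, 30 repeat targets slip to the son's allele in 0.1–1% of molecules, they contribute 180–1,800 false ones. All 1,620 substitution targets, at a rough specific error rate of one in 100,000, would contribute about 100. A small group of repeats can therefore outweigh the rest of the panel.

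The plateau is a background floor. Every dilution contains nearly the same amount of paternal DNA, so false counts stay constant while true counts fall, and the father-only libraries show that the floor needs no added son's DNA. Slippage is the leading explanation, although totals alone cannot prove it.

Split the father-only counts into substitutions, nonrepeat indels and repeat indels. If the repeats dominate, exclude them and replot, and proportionality should extend lower until substitution errors or molecule sampling limit it. Counts spread across substitutions would instead suggest DNA damage, miscopying or contamination with the son's DNA. Until then, treat dilutions on the plateau as undetected.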